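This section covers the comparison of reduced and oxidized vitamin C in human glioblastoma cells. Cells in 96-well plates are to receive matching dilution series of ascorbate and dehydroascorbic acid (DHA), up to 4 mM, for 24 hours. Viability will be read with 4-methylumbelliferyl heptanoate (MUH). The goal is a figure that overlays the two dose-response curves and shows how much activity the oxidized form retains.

1. Plan a sulforhodamine B (SRB) protein stain of the same wells. In these cells, MUH barely moves at 4 mM DHA while SRB falls by up to about half, so an MUH-only figure would make a weaker compound look inert.

2. Read MUH first, because it needs living cells. Wash with phosphate-buffered saline (PBS), incubate for an hour at 37 °C with 100 µg/mL MUH in medium without serum or phenol red, and measure fluorescence at 460 nm.

3. Immediately wash twice with cold PBS, fix in 10% trichloroacetic acid for 30 minutes at 4 °C, and stain with SRB, so that both curves describe the same cells.

4. Convert each readout to a percentage of its untreated control to put them on one scale. Compare them especially at the top DHA dose. Matching ascorbate curves cannot validate the DHA curve, since detecting a near-total kill does not demonstrate detection of a partial loss.

5. Plot both readouts, expecting DHA to be far less toxic than ascorbate by either. Wherever SRB falls beyond replicate scatter and MUH stays flat, compare the compounds by SRB.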